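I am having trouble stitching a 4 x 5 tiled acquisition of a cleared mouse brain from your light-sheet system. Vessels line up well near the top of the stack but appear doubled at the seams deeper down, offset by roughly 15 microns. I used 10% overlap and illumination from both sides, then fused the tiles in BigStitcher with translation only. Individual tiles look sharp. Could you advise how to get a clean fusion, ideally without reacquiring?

You can probably fix this without reacquiring. Sharp tiles with an offset that grows with depth suggest that refraction or a slight geometric error is distorting each tile differently, which translation alone cannot correct. I would refine your existing alignment with an affine model.

First, save a copy of the XML and view a bad seam using one illumination side only. If the doubling disappears, the two light sheets are misregistered at depth. Use Select Best Illumination, or keep the left sheet for left tiles and the right for right tiles, registering the two sides separately where they meet. Also confirm the voxel size and z step in the metadata.

If the doubling remains, run ICP refinement with the affine tile option on your vessel channel, starting at 2 to 4 times downsampling. For more control, detect interest points in the Multiview Explorer and register them with an affine model regularized toward rigid, with lambda around 0.1. The allowed match distance must exceed your 15 micron offset once converted to pixels, but keep it tight enough to avoid pairing neighboring vessels. Check that matches span the full depth, since 10% overlap leaves few to work with and shallow ones can dominate the fit.

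If some seams still disagree, the distortion is probably local. Try non-rigid fusion using those matched points, or split the tiles into overlapping blocks in z and register those. Test on a small bounding box around one deep seam, inspecting both XY and XZ, before fusing the whole brain. As a last resort, fuse without blending so that each overlap comes from one tile. This leaves a small step but removes the ghosting that inflates vessel density.

For future brains, use 15 to 20% overlap, equilibrate the sample overnight in the actual imaging medium, and check that both sheets coincide deep in the tissue.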